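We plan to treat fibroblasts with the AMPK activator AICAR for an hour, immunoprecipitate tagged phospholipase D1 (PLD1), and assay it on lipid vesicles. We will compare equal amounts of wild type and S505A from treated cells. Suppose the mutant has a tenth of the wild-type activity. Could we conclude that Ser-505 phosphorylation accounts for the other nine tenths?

That calculation assigns an entire deficit to the one property you meant to remove. Residues often serve several functions, so the deficit can include losses you never intended. Stripping the aromatic residues from TDP43's disordered segments, for example, stops droplet formation and harms splicing, but two of those residues help splicing separately. Droplets look necessary until a more selective mutant is tried.

Your nine tenths would similarly combine lost activation with any damage to catalysis itself, overstating phosphorylation's share. Treated samples alone cannot separate them.

Indeed, S505A reportedly lacks even basal activity, for unknown reasons. S505Q also escapes phosphorylation but works normally at rest, so use that, verifying it because the evidence is modest. Assay untreated mutant and wild type, subtract an empty-vector precipitate, and require similar activities. Then add AICAR. A lost rise supports your idea if AMPK is activated and mutant phosphorylation falls. Should you move to an untested serine, prepare both replacements and pick by measured resting activity.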